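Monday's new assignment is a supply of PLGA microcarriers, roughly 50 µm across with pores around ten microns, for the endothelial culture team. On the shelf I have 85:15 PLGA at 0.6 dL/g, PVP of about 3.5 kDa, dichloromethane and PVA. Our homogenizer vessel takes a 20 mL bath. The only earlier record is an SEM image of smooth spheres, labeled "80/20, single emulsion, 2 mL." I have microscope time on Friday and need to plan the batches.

Before choosing a blend, I need to settle how much oil goes into the bath. If that old batch used our vessel, it was at 10% v/v, which would account for the smooth surfaces. At 80/20, micron-scale pores belong to a narrow band around 2–2.5%, and they are already small or missing at 3%.

It would feel logical to use 0.2 mL and stay under dichloromethane's solubility of roughly 1–1.5%. That undershoots the band and gives submicron pores. Perhaps the PVP domains need time to grow but escape if given too long, though that explanation is untested. My starting volume is therefore 0.02 × 20 mL = 0.40 mL.

Today I'll make an 80/20 stock in dichloromethane at 200 g/L total polymer. I'll inject 0.30, 0.40, 0.50 and 0.60 mL into separate 20 mL baths of 0.5% w/v PVA and homogenize each at 12,000 rpm for one minute. The band isn't well enough established for me to skip this, and a single fine-pored batch could mean either too much oil or too little.

The solvent can evaporate overnight at room temperature. Then I'll freeze-dry, wash away the PVP and collect the 40–100 µm sieve fraction, which should be mostly 40–70 µm. On Friday I'll size the pores on several particles from every batch and look for residual PVP by FTIR.

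Once 2% is confirmed, I'll leave it fixed and enrich the blend in PVP. I expect several microns at 70/30, so the target probably needs something near 40/60.

Should the pores need more opening, I'll give the particles 0.5–3 minutes in a 30/70 v/v mixture of 0.25 M sodium hydroxide and ethanol, followed by fiftyfold dilution in water. Five minutes could wreck the cores, and etching is no dependable fix for a bad ratio.

Finally, I'll have the team count cells per particle, since that is what the carriers are for.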